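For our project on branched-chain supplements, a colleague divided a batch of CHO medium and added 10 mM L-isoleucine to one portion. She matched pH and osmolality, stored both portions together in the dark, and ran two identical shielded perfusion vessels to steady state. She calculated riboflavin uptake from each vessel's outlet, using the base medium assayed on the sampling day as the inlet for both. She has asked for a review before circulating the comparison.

The supplement is isoleucine itself, the amino acid. A shared inlet value becomes misleading with millimolar keto isoleucine, and possibly keto leucine, because riboflavin can be depleted before the medium reaches cells, even while thiamine holds steady. Each finished medium then needs its own assay, or the loss is counted as uptake. She added neither keto acid and handled both portions alike, so her shared value is reasonable. Her calculation, perfusion rate times the inlet-to-outlet difference divided by viable cell density, can be circulated as it stands.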